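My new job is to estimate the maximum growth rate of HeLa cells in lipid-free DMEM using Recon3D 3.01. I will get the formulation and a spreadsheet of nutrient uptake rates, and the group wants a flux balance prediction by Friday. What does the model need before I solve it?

I can't just enter the medium, because the default triglyceride sink would supply fat these cells never receive. Closing it will leave zero biomass, since nothing turns real acyl-CoAs into Rtotal, Rtotal2 and Rtotal3. Extra glucose won't bridge that gap.

So I'll shut sinks, demands and all uptake beyond DMEM and oxygen. Then I'll add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, plus reversible links among the three generic forms. That restores growth without lipid, and Friday's number will come from that version.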